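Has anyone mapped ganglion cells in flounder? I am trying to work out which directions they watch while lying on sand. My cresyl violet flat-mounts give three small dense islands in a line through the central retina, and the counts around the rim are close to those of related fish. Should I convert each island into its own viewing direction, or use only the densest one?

First look between the islands under the microscope, and compare the depth of staining there with the rim. Crisp purple cells set far apart indicate a real trough. Ghostly cells or blank stretches mean that you have no measurement there.

This matters because thick vitreous can stay stuck across the middle of a retina after the rim has come clean. The tissue underneath takes up little dye, so one long streak can look like islands, and its maximum can drop to a half or a third of the true value. You could end up describing three viewing directions for a fish that surveys a whole horizon. Even the densest island might just be the cleanest spot.

If the gaps are faint, start again with a spare eye. Lift off all the gel without scraping the cells, inspect the central strip again, and verify uniform colour before counting. I cannot say how often this affects flounder, or which removal technique is best. Assign separate directions if the islands keep appearing in clean, evenly stained mounts.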